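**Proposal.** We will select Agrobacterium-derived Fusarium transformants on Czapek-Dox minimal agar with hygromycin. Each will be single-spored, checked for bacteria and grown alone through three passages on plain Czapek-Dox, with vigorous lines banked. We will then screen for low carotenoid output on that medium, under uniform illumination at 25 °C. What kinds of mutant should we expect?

**Review.** Uneven lighting is the obvious threat to a carotenoid screen, but yours is uniform. Less obviously, selection takes place among other cells, and a requirement can stay hidden whenever the surroundings meet it. A background supply similarly misleads legume researchers, whose low-nitrate controls are already responding to nitrate. Here, bacteria and untransformed hyphae might sustain nutrient-requiring mutants that later starve and score as poor producers.

However, such mutants would have to reach the bank, and three solitary passages without supplements will exclude them. Every banked line will have shown that it feeds itself on the screening medium. Expect candidates affecting pigment synthesis, precursor supply or regulation, and run the screen as written.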